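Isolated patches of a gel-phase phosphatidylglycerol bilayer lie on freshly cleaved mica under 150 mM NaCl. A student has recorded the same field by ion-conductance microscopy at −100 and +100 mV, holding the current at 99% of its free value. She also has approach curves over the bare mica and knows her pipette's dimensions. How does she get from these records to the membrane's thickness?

A hasty average of the two heights would mistake part of the charge contrast for thickness. The tip tracks each surface at a standoff d set by charge density σ and bias V, so

h(V) = t + d(σ_lipid, V) − d(σ_mica, V).

Split d into its polarity mean m(σ) and its difference g(σ) = d(σ, −100) − d(σ, +100). Averaging the heights gives

mean h = t + m(σ_lipid) − m(σ_mica).

Since m peaks near neutrality and falls for either sign, the more strongly charged surface still looks too low.

Subtracting instead eliminates t, leaving Δh = g(σ_lipid) − g(σ_mica). Because g is almost linear, at these settings

σ_lipid − σ_mica ≈ 5.8 Δh,

in mC/m² with Δh in nm.

She should simulate d for her pipette with the Poisson–Nernst–Planck equations, then match g to her mica approach curves to fix σ_mica and hence σ_lipid. Finally,

t = h(V) − d(σ_lipid, V) + d(σ_mica, V).

This route is only lightly validated, so she should check it against atomic force microscopy or a lipid-on-lipid step.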